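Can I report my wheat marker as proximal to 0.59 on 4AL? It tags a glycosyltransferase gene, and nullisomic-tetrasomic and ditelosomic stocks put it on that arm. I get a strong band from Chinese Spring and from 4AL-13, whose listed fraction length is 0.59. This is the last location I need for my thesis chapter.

Not yet. 4AL-13 also carries a small piece from near the telomere, so your band could come from either region. Run at least two independent lines with breaks beyond 0.59, including one close to it. Report proximal only if they all amplify too. If they reproducibly lack the band, suspect that piece and locate the gene using the rest of the series. Repeating 4AL-13 or trying a larger deletion cannot decide this. Judge each line's content and rank from marker patterns across the panel, since listed fraction lengths can mislead about both.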